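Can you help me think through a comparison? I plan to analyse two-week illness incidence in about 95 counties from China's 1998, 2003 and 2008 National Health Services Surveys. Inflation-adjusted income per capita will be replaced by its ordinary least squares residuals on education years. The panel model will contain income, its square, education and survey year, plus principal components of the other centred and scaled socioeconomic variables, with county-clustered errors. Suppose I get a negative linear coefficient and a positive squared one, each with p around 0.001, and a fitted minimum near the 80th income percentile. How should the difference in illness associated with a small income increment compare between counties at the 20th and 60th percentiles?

I'll start with the slope, which is the linear coefficient plus twice the squared coefficient times income. That equals twice the squared coefficient times the signed distance from the minimum. With a positive squared term, it is negative below the minimum and flattens as I approach it.

Could collinearity between income and its square have manufactured that curve? Residuals are centred on zero, which usually removes much of their correlation with their square, although skew leaves some. More importantly, collinearity inflates standard errors without biasing coefficients or systematically producing small p-values. The reported uncertainty already includes it, and about 95 clusters should be adequate, so I dismiss that worry.

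I also need to watch what income now means. The curve describes income relative to that predicted by education, so counties can change rank from their raw incomes. If education explained nearly all the variation in income, the two rankings would have little in common. With a plausible correlation of roughly 0.5 to 0.7, however, residual and raw income would correlate at about 0.7 to 0.9. I would label the percentiles as education-adjusted, but expect the ordering to carry over on average.

So a small income increment should be associated with less illness at both points, with a clearly larger reduction at the 20th percentile than at the 60th. The ratio of the slopes is (P80 − P20)/(P80 − P60), using the residual income values at those percentiles. That is roughly three for normally distributed residuals, and somewhat less with right skew.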